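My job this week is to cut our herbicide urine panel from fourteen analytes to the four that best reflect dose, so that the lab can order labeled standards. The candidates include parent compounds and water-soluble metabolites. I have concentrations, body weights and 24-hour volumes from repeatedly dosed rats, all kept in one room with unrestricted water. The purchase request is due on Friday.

I am tempted to rank everything by micrograms excreted, but that could weaken most candidates and leave us buying the wrong standards. Shared conditions and day-long collection probably removed much of the dilution already, while volume carries collection error. Even the polar metabolites may gain just a few hundredths of R², or slip. The evidence for that is narrow, so I will start from concentration and test each candidate.

First I will see whether volume tracks dose, since conversion would then change the signal too. Using detected values, I will center log concentration and log volume on their dose-group means and regress the former on the latter. Multiplication reduces log-scale scatter only if that slope is below −0.5.

Next I will fit concentration and concentration × volume against dose in the same rats, adding amount per kilogram if weight-based dosing calls for it. Resampling rats within groups gives an interval for the R² difference. Only a convincing improvement earns a switch.

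Then I can choose four, checking that each orders the doses correctly and separates adjacent groups without flattening.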